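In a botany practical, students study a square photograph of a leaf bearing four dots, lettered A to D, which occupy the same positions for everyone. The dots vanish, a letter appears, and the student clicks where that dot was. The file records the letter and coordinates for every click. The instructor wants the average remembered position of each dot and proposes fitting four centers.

**When does fitting four centers mislead?**

It misleads when the aim is to discover how many regions attract memories across an image. The fit imposes a possibly low count, so the whole density should be estimated by passing reproductions from person to person.

**Is any count being guessed here?**

No. The design supplies four targets, every click is labeled, and the question concerns only those targets.

**What should the instructor do?**

She should proceed, averaging the coordinates for each letter and subtracting the true position to obtain its bias, with uncertainty calculated across students.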